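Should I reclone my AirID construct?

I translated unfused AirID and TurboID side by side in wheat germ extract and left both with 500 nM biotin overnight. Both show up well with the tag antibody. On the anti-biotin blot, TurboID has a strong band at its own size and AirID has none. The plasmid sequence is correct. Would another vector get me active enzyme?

Don't reclone yet. Unlike TurboID and BioID, unfused AirID doesn't detectably biotinylate itself even when it works, so your blot cannot tell you whether it is active. Bait fusions can pick up label, but you have no bait attached.

Add biotin, ATP and an AviTag-bearing protein that runs apart from AirID, and prepare a duplicate without enzyme. Extra biotin signal on that substrate shows catalysis. To demonstrate proximity labelling, fuse AirID to a bait and look for biotin on a known partner, using free AirID and a non-binder as controls.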